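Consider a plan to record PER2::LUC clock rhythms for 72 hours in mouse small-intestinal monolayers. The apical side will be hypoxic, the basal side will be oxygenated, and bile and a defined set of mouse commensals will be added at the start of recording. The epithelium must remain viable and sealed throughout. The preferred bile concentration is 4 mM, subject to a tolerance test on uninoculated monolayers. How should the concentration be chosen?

Write monolayer health as H(b, m), where b is bile in mM and m is 1 with microbes and 0 without. Every recording comes from H(b, 1), whereas the proposed test measures H(b, 0). Rejecting a dose on that test assumes that adding bacteria cannot improve health.

That assumption fails in low-oxygen human duodenal co-cultures, where H(4, 0) and H(0, 1) can both be poor while H(4, 1) matches H(0, 0). I suspect that the bacteria make bile and hypoxia less stressful, while bile curbs their growth. Mouse cells might differ, so H(4, 1) has to be measured directly.

The four terms give the design. Run 0 and 4 mM bile with and without commensals, in triplicate on one plate, at the oxygen levels used for recording. Since dead layers can appear intact, measure H by live/dead staining and Lucifer Yellow permeability at 24 hours, and on a sister plate at 72.

If H(4, 1) matches H(0, 0) both times, record at 4 mM even if both single additions fail. Otherwise, try 0, 2, 4 and 8 mM with commensals and use the passing dose nearest 4.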